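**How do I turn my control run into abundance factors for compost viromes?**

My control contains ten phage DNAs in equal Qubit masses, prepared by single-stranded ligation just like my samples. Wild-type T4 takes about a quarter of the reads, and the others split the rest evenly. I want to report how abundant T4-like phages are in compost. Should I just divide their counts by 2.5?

**Best answer**

No, that would transfer a pooling error into your compost estimates. Qubit apparently detects only about a third of T4's glucosylated, hydroxymethylated DNA. Ligation captures it fairly well, unlike multiple displacement amplification, which loses most of it. Two to three and a half times nominal is therefore expected.

Triple T4's input and renormalize: 3/(3 + 9) = 25%. Observed divided by expected is now about 1, so leave your counts alone. Since threefold is only an estimate, check for remaining bias with clean stocks pooled by absorbance.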